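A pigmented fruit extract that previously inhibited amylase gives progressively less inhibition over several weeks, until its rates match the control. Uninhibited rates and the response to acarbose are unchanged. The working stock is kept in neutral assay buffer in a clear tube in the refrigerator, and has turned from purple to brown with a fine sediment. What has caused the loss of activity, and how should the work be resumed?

The active compounds, most likely anthocyanins and accompanying polyphenols, have degraded in storage. At neutral pH they break down, oxidise and polymerise even when cold, which explains the browning and sediment. Light may have contributed. The unchanged controls show that the enzyme and assay are sound.

Discard the stock, since the damage is irreversible. Prepare fresh extract in mildly acidified water or ethanol, around pH 2 to 3, and freeze single-use aliquots in the dark, ideally at −80 °C. Dilute into buffer immediately before use, keep preincubation time fixed, and check the final pH. Include matched solvent controls and extract blanks.

Confirm that the fresh stock restores the original inhibition, then monitor aliquots by HPLC or absorbance at 520 nm at pH 1. Repeat any measurements made with the ageing stock.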